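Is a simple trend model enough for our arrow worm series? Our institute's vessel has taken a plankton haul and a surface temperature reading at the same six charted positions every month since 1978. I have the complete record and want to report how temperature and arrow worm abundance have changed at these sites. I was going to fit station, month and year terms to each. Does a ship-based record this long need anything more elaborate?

Your model is suitable. Long ship records can mislead when the sampling moves over the decades. If commercial routes creep toward colder water, the change in position can erase or reverse the apparent warming, even with latitude and month in the model. For those records, you would fit the same temperature model to the sampled cells and the full regional grid, then compare year slopes.

Your vessel, however, returns to the same six positions every month. The bias from route drift is roughly the spatial temperature gradient multiplied by the change in sampling position, and your change in position is zero. Your question also concerns the sites themselves, so they need not stand in for a whole province.

Go ahead with temperature = station effect + month effect + b × year + error. Use the same predictors for abundance, with an error distribution suited to counts. Inspect the residuals as usual, and allow for correlation between successive months and between stations on one cruise. Then report both trends with their intervals.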